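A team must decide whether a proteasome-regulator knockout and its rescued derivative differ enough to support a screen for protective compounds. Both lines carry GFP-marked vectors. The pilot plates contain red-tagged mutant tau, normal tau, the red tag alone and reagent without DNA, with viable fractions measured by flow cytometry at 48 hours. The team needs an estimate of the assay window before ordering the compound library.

A transfected cell counts as viable only if it survives the reagent, the burden of expressing a construct, and the particular protein encoded. Write these successive survival factors as r, e and p. Any of them can differ between lines.

Reagent wells measure r, tag wells measure r × e, and mutant wells measure r × e × p. It follows that:

V(mutant) / V(tag) = p

V(tag) / V(reagent) = e

V(mutant) / V(reagent) = e × p

The familiar first ratio cancels e. Yet impaired protein disposal may lower precisely that factor, so the team could calculate a window of zero and abandon a useful pair of lines. Dividing by normal tau carries the same risk.

Therefore, divide every construct, controls included, by its own line's reagent value. Check raw r for unequal reagent damage, and repeat with identical gates, since reagent wells lack red cells. Unless e is near one in both lines, use:

Window = (e × p) in the rescue − (e × p) in the knockout

Judge this against replicate scatter before ordering. If the gap comes mainly from e, expect hits that relieve general expression stress. A mutation-specific screen also requires mutant and normal tau to differ.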